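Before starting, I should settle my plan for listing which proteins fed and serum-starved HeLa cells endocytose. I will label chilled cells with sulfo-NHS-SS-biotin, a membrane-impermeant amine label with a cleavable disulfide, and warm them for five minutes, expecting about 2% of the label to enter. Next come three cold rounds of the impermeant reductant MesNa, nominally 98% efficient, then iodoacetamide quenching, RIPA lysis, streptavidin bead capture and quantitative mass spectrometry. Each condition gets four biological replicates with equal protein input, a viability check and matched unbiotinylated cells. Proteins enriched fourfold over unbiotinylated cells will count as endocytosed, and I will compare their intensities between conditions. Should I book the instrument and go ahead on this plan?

The two percentages need putting side by side. Of 100 units of surface label, about two enter the cell and 98 stay outside. Stripping at 98% leaves almost two of those behind. So even if everything works as advertised, about half the captured label never went in, though labs get mixed results here, with some seeing almost no label survive stripping. I am taking that efficiency as the figure for all three rounds, since poorly accessible disulfides may survive each one.

Does the unbiotinylated control handle this? It shows what sticks to beads and what carries natural biotin, but it differs from your sample in labelling as well as in uptake of label. An abundant surface protein that never moves could easily be enriched fourfold over it. Nor could you subtract a flat 2%, because stripping probably varies from protein to protein.

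Perhaps the residue would cancel between fed and starved cells? Only if their surfaces were alike, and starvation can change receptor abundance, adhesion and the coating of adsorbed serum proteins. A protein that doubles at the surface could double its residue and appear to be endocytosed twice as much. Equal protein input would not correct this, and four replicates would just make the error more convincing.

Other possibilities bother me less. Leaky cells would admit label, but you are checking viability. Leftover MesNa could cleave internal label at lysis, but iodoacetamide deals with that. Some recycling may occur within five minutes, which modestly lowers the signal without creating false entries.

The missing comparison is therefore cells that are labelled, kept cold throughout and stripped identically. Those measure each protein's unstripped residue together with the bead background, so they can take the place of the unbiotinylated samples at no extra instrument time.

I am fairly sure the present plan would list stationary proteins as endocytosed, so change it before booking. Run four of these unwarmed, stripped controls for each condition, call uptake from a statistically supported excess over the matching control, and compare that excess between conditions. Drop the fourfold rule, since a typical internalised protein may rise only twofold.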